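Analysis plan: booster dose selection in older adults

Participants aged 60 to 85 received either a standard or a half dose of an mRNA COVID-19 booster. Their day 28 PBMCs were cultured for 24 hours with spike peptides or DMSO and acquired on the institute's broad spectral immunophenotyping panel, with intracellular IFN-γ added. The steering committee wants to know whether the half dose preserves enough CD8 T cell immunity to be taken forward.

The dose comparison will use conventional CD8 T cells only. Over 24 hours, IFN-γ from spike-specific cells activates MAIT, γδ and NK cells, which can become most of the producers. Because most MAIT cells express CD8, a total CD8 endpoint could make an inadequate dose look acceptable. This signal requires the peptide response and comes with CD69 expression, so it survives both DMSO subtraction and CD69 gating.

**Endpoint.** Before unblinding, we will select live, single CD3+ lymphocytes, remove TCRγδ+ and Vα7.2+CD161-high cells, and then gate CD8. Each participant's value will be the IFN-γ+ percentage of that population, minus the identically gated DMSO percentage. If the panel lacks these markers, reserve vials will be retested with an eight-hour stimulation.

**Quality control.** MAIT frequencies should agree between paired wells, since a fall with peptide may indicate cells escaping exclusion through marker loss. The bias in this age group is uncertain, so we will also tabulate values without exclusions.

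**Decision.** The recommendation will rest on the between-arm difference in the conventional endpoint and its confidence interval.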